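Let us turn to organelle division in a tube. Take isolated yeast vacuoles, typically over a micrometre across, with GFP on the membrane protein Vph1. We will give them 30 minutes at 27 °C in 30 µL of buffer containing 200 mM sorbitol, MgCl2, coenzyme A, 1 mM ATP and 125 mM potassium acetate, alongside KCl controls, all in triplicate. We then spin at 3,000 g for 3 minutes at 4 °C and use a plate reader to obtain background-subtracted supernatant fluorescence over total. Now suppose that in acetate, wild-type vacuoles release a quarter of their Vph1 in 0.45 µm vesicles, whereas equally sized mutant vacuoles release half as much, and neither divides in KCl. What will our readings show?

The plate reader responds to any GFP remaining in the supernatant, whether on fission products, debris or unpelleted vacuoles. Without division, there would still be a baseline signal, which the KCl tubes measure.

The main question is whether so brief a spin sorts by size. Settling speed scales with diameter squared, so a 1.5 µm vacuole moves about eleven times faster than a 0.45 µm vesicle of similar density. Assuming a density excess of 0.03 g/mL, rough travel distances are a centimetre and a millimetre, respectively. Since 30 µL stands only a few millimetres deep, most large vacuoles should pellet while most small vesicles remain suspended. Stragglers could mimic fission only if they differed substantially between tubes. That is unlikely with equally sized vacuoles, identical sorbitol and salts that give nearly identical buffer density and viscosity.

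Acetate might also change GFP brightness, but any effect shared by supernatant and total cancels in the ratio.

The readings should therefore show wild type in acetate highest, the mutant in acetate intermediate, and both KCl controls at a similar low baseline. The wild-type excess over KCl should approach 0.25 of total fluorescence and the mutant excess 0.125, both somewhat reduced because some small vesicles pellet and some released material would have contributed to the baseline anyway. Those losses are proportional, so the mutant should show about half the wild-type increase after subtracting KCl, although its raw ratio will be more than half.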